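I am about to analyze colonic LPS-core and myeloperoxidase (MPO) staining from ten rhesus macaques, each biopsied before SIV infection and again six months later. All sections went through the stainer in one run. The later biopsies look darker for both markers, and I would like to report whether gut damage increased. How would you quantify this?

Reading more LPS and MPO as more damage is standard, and it can mislead when species differ in baseline. Healthy green monkeys, for example, can stain like infected rhesus despite intact epithelium. Your comparison is entirely within rhesus, with each animal supplying its own baseline, so the standard reading applies.

Calculate 100 × positive area / tissue area, averaging 9–12 fields at 200× per biopsy. Test the paired differences with the animal as the unit, and report a consistent increase as evidence of greater gut damage.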